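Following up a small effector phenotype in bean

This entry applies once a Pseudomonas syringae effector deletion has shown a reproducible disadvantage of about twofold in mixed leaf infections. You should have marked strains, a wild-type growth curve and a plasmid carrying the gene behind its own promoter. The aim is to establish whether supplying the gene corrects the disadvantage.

1. Fix a late-plateau primary endpoint before sowing. Rescue can trail the defect by a week or more, so stopping early risks rejecting a good plasmid.

2. Schedule days 4, 7 and 14 for an inoculum of 5 × 10⁴ CFU/ml. Verify that these span growth, early plateau and late plateau on your curve, because the supporting evidence is limited. Test transient defects while they persist.

3. Pair wild type 1:1 with the mutant and, separately, the complemented mutant. Harvest both each time, since rescue counts only while the mutant remains attenuated. Use at least three replicates in each of three experiments.

4. Compute CI = (test/wild type recovered) ÷ (test/wild type inoculated) to correct for uneven mixing, and analyze its logarithm.

5. Require a complemented CI significantly above the mutant's. Call rescue partial if it stays below 1, and apparently complete if indistinguishable from 1. Give confidence intervals, because noise can conceal a shortfall.

6. Measure plasmid retention and run an empty-vector control, so late samples are judged on evidence rather than discarded on suspicion.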